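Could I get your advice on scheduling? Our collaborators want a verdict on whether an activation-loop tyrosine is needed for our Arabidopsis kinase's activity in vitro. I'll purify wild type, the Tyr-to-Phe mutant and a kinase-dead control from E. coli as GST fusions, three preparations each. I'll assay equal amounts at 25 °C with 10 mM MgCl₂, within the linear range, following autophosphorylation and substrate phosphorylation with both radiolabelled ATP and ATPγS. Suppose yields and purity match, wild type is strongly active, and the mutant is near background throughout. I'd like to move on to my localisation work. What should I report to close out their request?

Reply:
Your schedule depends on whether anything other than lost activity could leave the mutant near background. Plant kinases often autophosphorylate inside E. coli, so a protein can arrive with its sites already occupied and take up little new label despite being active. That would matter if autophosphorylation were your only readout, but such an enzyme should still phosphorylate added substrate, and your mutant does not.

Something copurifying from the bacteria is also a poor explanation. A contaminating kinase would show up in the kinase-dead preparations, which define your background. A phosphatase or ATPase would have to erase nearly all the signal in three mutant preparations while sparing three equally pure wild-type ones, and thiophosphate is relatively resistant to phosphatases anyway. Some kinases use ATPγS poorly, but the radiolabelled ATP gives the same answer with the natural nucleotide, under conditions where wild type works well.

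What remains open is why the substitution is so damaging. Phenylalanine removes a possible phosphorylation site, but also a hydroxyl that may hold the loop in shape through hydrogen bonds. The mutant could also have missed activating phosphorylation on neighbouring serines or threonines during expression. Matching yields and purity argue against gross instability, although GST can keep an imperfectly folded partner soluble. Would the same damage appear without GST, though? Every preparation carries that bulky, dimerising partner, and active wild type shows only that the unaltered kinase tolerates it. Your replicates and both nucleotides would faithfully reproduce a defect that needs the tag and substitution together. Whether this happens in practice cannot be reasoned out, but others have found that such a mutant can be nearly dead with GST and active with MBP, while wild type works with both. The evidence is narrow, and neither the cause nor the more faithful tag is known.

I would report: “As a GST fusion, the Tyr-to-Phe mutant showed near-background autophosphorylation and substrate phosphorylation. The loss may depend on the construct, so any requirement for the tyrosine is provisional.” Alongside your localisation work, compare all three proteins as GST and MBP fusions, cleaving the tag from a portion of each. Call the residue required in vitro only if the loss holds across formats.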